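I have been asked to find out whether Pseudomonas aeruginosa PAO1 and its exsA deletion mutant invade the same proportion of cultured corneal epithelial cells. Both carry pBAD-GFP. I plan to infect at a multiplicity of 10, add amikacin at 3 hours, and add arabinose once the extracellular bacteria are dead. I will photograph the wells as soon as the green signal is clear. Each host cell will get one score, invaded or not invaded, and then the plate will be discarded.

My first question is whether both strains can share this label. It would be a poor choice if I were following where the bacteria go after entry. In PAO1, arabinose together with pBAD-GFP lowers type III secretion in broth, and fewer bacteria show cytoplasmic spread in corneal cells than with GFP driven by a type III secretion promoter. The exsA mutant stays in vacuoles, so inducing both would probably make their locations look too alike. For that job I would give wild type the promoter reporter.

Here, though, I am counting entry, and entry is over before any arabinose reaches the wells. Induction cannot change which cells were invaded. A cell also gets the same score whether its bacteria sit in a vacuole or fill the cytoplasm. The reporter would actually serve me worse, since it misses bacteria with secretion switched off and stays dark in the mutant.

These are my steps.

1. I will seed matching wells at equal density, including uninfected wells for background fluorescence.
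2. I will infect with each strain at a multiplicity of 10 and plate the inocula to confirm that the doses match.
3. At 3 hours, I will change to medium containing 200 µg/mL amikacin.
4. At 3.75 hours, after the killing step, I will bring every well to 1% arabinose.
5. Once both strains are clearly fluorescent, I will photograph preselected fields at the same time after induction, using identical settings.
6. With the strain names hidden, I will divide the number of cells containing green bacteria by the total number of cells in each well.
7. I will compare those proportions across independent infections.

The shared label suits this question, so I will keep pBAD-GFP in both strains and run the assay as planned.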